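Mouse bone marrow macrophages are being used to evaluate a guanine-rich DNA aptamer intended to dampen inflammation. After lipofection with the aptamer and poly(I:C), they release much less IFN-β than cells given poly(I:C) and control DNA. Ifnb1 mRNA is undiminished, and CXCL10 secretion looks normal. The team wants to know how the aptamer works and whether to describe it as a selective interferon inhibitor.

Secreted output is roughly mRNA abundance × translation per transcript × fraction exported. With mRNA unchanged, suspicion falls on the later terms. But every transcript has its own translation rate, so CXCL10 cannot stand in for the rest. In human monocytic cells, it can escape a global shutdown that silences interferon. Whether mouse macrophages behave alike needs testing.

Ribosome loading reports on the translation term. About eight hours after transfection, add 100 µg/ml cycloheximide to aptamer, control and untreated cultures. Separate cytosolic lysates on 10–50% sucrose gradients and record absorbance at 254 nm. Loss of polysomes indicates global shutdown.

Collect four fractions, adding equal foreign RNA to each before extraction to correct for recovery. Because each PCR cycle doubles the product, a transcript's relative amount is 2^(Ct_spike − Ct_target). Divide by its sum across fractions. Ifnb1 moving lighter while Cxcl10 moves heavier, amid polysome loss, indicates escape from shutdown and undermines the claim of selectivity.

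Measure viability too. If translation is normal, examine secretion, protein stability and assay interference.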